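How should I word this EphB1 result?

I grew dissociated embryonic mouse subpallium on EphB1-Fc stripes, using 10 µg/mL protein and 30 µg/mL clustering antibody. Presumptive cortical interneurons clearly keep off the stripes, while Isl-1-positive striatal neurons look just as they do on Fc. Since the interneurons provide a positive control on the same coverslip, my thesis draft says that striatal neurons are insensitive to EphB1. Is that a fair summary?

That sentence could label responsive neurons as insensitive. Your positive control shows that there is enough active protein for repulsion, but holding a migrating cell in place can require more. Striatal neurons can detect a 10 µg/mL stripe and still cross it. Test five times that concentration before you write the conclusion.

1. Precluster 50 µg/mL EphB1-Fc with 80 µg/mL fluorescent anti-human IgG, and run your present mixture alongside it with the same cell suspension. This comparison is the essential change. The antibody does not have to rise fivefold.

2. Make an Fc-only control for each dose, matching both molarity and antibody, so you can tell whether a heavier coating alone affects the cells.

3. Coat the stripes for 30 minutes at 37°C and overlay laminin and poly-L-lysine. Plate about 750 cells/mm², fix two days later and stain for Isl-1.

4. Count each population's somata separately, as pooling would let accumulation mask avoidance. Divide the on-stripe and off-stripe counts by their respective areas, then compute D_on/(D_on + D_off). An even distribution gives 0.5.

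5. Use the dose that resolves both behaviors while Fc remains near 0.5. At the higher dose, expect striatal neurons to collect on the stripes while interneurons continue to avoid them.

6. If the striatal distribution is still flat, stain for Src phosphorylated at tyrosine 418. A difference between cells on and off the stripes suggests detection and is a reason to try more protein.

7. If they do collect, track their movement by time-lapse imaging, because attraction or adhesion could produce the same fixed image. Loss of accumulation with a Src activator at 5 µM would add support.

These amounts rest on limited evidence, and the antibody ratio changes between the two recipes. The true threshold is unknown, so let the side-by-side comparison decide for your lot and surface.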